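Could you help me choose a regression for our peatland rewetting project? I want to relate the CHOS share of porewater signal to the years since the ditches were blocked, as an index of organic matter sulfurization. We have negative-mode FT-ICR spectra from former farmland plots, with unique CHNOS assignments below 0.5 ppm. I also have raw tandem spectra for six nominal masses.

Audit the index before fitting anything. Even accurate CHOS assignments can cover unresolved P-, Cl- or F-bearing ions, inflating apparent sulfur. In your recalibrated, unfiltered tandem spectra, calculate all precursor-minus-product differences per window. Match them at about ±0.2 mDa to reference losses including those elements, which subformula filtering would reject. Flag peaks whose contradictory matches repeatedly exceed decoy levels, reassign them with P, Cl and F, and check isotopologues. Then see whether excluding them changes the trend within those windows. Matches cannot quantify the hidden signal, and your unfragmented masses remain untested.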